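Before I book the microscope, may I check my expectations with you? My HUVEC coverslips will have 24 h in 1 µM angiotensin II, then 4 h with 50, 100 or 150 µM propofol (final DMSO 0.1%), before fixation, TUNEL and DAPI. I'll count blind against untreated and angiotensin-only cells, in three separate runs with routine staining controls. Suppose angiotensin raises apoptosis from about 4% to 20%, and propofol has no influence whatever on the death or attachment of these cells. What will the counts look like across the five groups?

My first thought is whether the solvent could shift the counts, since the propofol groups receive DMSO and the angiotensin-only group may not. To mimic protection, it would have to remove several percentage points of apoptosis within four hours. HUVECs generally tolerate 0.1% DMSO well, and although it can scavenge radicals, it arrives after a full day of angiotensin, when cells with fragmented DNA are already beyond rescue. It is also washed away before the TUNEL reaction, so I see no plausible staining artefact. I would match the solvent in the controls, but I don't expect it to matter. Being constant across doses, it could not create a dose response anyway.

Next I wonder about cell loss. Apoptotic endothelial cells detach easily, and TUNEL on a coverslip scores only those that remain. To turn 20% into 15%, an extra wash would have to remove roughly 30% of the positive cells while sparing the rest. That could happen if only the propofol coverslips had their medium changed, but nothing in your plan requires unequal handling, and you have stipulated that the drug leaves attachment alone. With the same additions and washes, and everything fixed at 28 hours, losses should be alike in all four angiotensin groups.

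So I expect about 4% TUNEL-positive nuclei in untreated cells and about 20% in each of the other four groups: angiotensin alone and angiotensin followed by 50, 100 or 150 µM propofol. For every 500 nuclei, that is roughly 20 positives in the untreated group and 100 in each of the others. Counting noise alone would give a standard deviation of about two percentage points around 20%, with some further variation between runs but no consistent trend with dose. Total DAPI counts should also be similar across the angiotensin groups. I would go ahead and book the microscope.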